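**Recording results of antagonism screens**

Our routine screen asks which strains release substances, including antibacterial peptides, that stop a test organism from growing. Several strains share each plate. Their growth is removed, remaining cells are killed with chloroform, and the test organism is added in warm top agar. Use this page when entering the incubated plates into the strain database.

1. Look beyond the spots, and count streaks and outlying patches as possible inhibition. Flowing agar can apparently relocate peptides that diffuse poorly.
2. Enter doubtful sources as "unresolved," because the closest strain may have contributed nothing.
3. Reassay that plate's strains singly, so each result has only one possible producer. Require repeated clearing, but not identical shapes.
4. Run a plate without spots, since defective overlays also leave gaps.
5. Vary the pouring direction between repeats. Support for this mechanism is limited, and streaks that track the flow are your check.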